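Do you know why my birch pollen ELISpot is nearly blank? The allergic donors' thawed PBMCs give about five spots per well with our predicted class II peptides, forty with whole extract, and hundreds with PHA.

Most likely the peptide-specific cells are simply too rare for a direct ELISpot. Birch-specific CD4 cells often number only tens per million PBMCs or fewer, especially out of season, so five spots is plausible. PHA shows that the cells and detection work, but extract contains many more epitopes and can also stimulate innate cells. Compare both counts with medium-only wells, since five may be background.

I'd expand the cells first. Culture 2 million PBMCs per mL with extract at about 10 micrograms per mL in medium with 5% human serum, adding 10 to 20 U/mL IL-2 from day 4 or 5 and every three days afterwards. On day 14, wash, rest overnight without IL-2, and restimulate 50,000 to 100,000 cells per well with 5 to 10 micrograms per mL of each peptide. This reveals specificity, although you lose the original frequencies.

The next suspect is the cytokine. If you're measuring interferon gamma, switch to IL-5 with a 40 to 48 hour incubation, because allergic responses are mainly Th2. For direct assays, rest thawed cells overnight and plate 300,000 to 400,000 per well in triplicate.

Your predictions may also miss the relevant epitopes, particularly if they cover only a few DR alleles. Overlapping 15-mers across Bet v 1 need only about 30 peptides and avoid that problem. Make sure the immunodominant C-terminal region is covered, and keep DMSO below about 0.5% when pooling.

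To separate these causes in one experiment, test your peptides, the overlapping pool, recombinant Bet v 1, extract and medium before and after expansion, using three allergic donors and one nonallergic control. If expansion rescues your peptides, frequency was the problem. If only the overlapping pool and protein work, the predictions missed. If only extract works, suspect other birch proteins or endotoxin, the latter especially if the control donor responds too.

Should you need true frequencies, use CD154 enrichment after a six-hour stimulation, ideally on blood drawn just after pollen season.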